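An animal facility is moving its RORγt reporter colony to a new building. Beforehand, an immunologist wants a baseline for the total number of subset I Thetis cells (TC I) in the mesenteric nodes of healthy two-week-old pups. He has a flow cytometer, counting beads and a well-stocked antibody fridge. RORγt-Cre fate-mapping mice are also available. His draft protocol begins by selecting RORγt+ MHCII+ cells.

**Which cells should he count?**

He should count every live, single CD45+ cell that is lineage-negative, CXCR6−, MHCII-high and NCAM1+, irrespective of RORγt. Multiplying those events by beads added over beads acquired, then dividing by the fraction stained, gives his total.

**Why must the draft change?**

RORγt is so scarce in TC I that, at this age and site, close to half show no reporter signal. His baseline would be far too low.

**Would the fate-mapping mice solve this?**

No. Most reporter-negative TC I also lack the fate label, so they would still go uncounted.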